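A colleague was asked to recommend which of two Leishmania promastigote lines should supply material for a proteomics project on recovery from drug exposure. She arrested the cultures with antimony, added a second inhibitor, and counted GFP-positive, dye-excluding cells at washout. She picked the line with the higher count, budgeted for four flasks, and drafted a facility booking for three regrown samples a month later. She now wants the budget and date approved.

Arrested cells can stay fluorescent and exclude dye after losing the capacity to divide, while a few competent cells can repopulate a flask. She may therefore have chosen the line that recovers less often.

Before booking, she should follow independent washed cultures of both lines on the intended schedule. The fraction regrown by harvest day, with a binomial interval, estimates each line's recovery probability p. She should then budget n flasks so that P[Binomial(n, p) ≥ 3] ≥ 0.95. That requires five flasks if p is 0.9, but 23 if it is 0.25.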